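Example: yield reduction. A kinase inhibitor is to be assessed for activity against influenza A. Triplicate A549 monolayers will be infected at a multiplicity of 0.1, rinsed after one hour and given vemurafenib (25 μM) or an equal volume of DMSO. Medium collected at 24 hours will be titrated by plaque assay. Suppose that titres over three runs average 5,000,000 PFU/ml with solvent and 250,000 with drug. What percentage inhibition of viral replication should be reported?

We start with the ratio: 250,000 over 5,000,000 leaves 5% of the control yield, a twentyfold drop. Could we get that just by having fewer working cells? A549 cells double roughly once a day, and more slowly as a monolayer, so complete growth arrest would cost us about twofold at most. Even then, a tenfold reduction would remain.

For killing alone to explain the result, we would need to lose most of the productive cells early in the 24 hours. Although 25 μM is a high concentration, A549 cells lack the BRAF V600E mutation that confers marked sensitivity, so such rapid destruction is unlikely, and it would be obvious under the microscope. A viability reading on uninfected, treated wells would document this.

We also carry some drug into the plaque assay. However, counting plaques at this titre takes roughly a thousandfold dilution, leaving about 25 nM before the overlay dilutes it further. That is too little to matter.

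So we report 100 × (1 − 0.05) = 95% inhibition of replication, measured as infectious yield at 24 hours with 25 μM vemurafenib, equivalent to a 1.3 log10 reduction.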